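When something refuses to switch off, must the reagent be faulty?

Consider a gene switch controlled by tetracycline. Moved from E. coli into Pseudomonas putida, the very same DNA can be nearly fully active with no inducer, perhaps because too little repressor is made. Its off state doesn't travel with it.

Consider also a plant receptor redesigned to recognise a synthetic chemical. You might expect it to ignore its old hormone, but a high dose still draws a weak response, probably through leftover affinity. Neither case involves a bad batch of reagent, yet both systems are less silent than their users suppose.

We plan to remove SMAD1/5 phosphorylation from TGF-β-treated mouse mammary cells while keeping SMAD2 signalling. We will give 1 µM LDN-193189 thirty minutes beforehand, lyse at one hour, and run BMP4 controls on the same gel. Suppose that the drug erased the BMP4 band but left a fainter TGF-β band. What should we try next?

We are expecting a block that holds in one setting to hold in another, although suppression can be complete for one input and leaky for the next. Changing ligand here resembles changing bacterial host, though our leak is only partial, like the plant receptor's. We could waste weeks replacing good drug, or wrongly dismiss its target, ACVR1.

That faint band is the normal result. LDN-193189 at this dose stops the BMP response but only reduces the TGF-β response, possibly because inhibited ACVR1 still offers SMAD1/5 to neighbouring TGFBR1.

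Next, therefore, restrain TGFBR1 slightly as well. Combine the same LDN-193189 with 0.125 and 0.25 µM SB-431542, doses that largely spare SMAD2. Run each inhibitor alone alongside, and choose the lowest combination that matches unstimulated cells for phospho-SMAD1/5 while keeping phospho-SMAD2 strong.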